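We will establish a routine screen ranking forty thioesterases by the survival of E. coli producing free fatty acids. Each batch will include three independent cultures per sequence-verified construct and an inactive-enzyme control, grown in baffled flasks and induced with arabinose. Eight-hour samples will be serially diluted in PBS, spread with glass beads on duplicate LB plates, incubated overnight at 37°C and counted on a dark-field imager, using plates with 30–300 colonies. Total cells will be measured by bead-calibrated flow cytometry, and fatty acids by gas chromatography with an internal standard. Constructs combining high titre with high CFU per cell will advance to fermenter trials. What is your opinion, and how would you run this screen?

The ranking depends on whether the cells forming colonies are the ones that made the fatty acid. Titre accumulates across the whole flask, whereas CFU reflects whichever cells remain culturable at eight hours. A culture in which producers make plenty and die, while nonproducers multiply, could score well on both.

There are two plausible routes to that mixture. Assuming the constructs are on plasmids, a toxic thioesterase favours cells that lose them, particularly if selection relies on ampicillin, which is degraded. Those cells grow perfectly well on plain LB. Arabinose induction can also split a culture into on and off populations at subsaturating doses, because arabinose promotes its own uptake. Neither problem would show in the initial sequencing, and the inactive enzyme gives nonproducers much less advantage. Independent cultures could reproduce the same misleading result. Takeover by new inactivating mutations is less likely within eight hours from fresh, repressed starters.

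The short run also limits takeover by plasmid-free cells, and saturating arabinose should largely deal with uneven induction.

But will a producer that survives have made a visible colony by morning? Fatty acids damage membranes, and injured cells often need time for repair before dividing. An overnight count is therefore the number of survivors multiplied by the fraction already visible. Different thioesterases make different products, so that fraction may vary, and a construct whose cells survive well but recover slowly could be wrongly discarded. Replicates would share the bias, and the unstressed control would not reveal it.

I would run the screen with saturating arabinose and treat overnight counts as provisional. Keep plates from several dilutions at room temperature, protected from drying, and mark new colonies daily. Since the delays are unknown, allow about a week, stopping only when every construct has gone two days without new colonies. Rank on final CFU per cell and titre, reporting recovery time separately.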